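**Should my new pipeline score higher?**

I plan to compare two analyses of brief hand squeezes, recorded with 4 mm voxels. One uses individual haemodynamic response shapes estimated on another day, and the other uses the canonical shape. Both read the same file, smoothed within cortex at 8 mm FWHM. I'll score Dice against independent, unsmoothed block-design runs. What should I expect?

**Best answer**

Overfitting would be the usual objection, but your shapes come from separate data. Comparing pipelines on overlap also invites a hidden difference to collect the credit, much as stubborn habit gets scored as exploration when people keep picking a formerly rewarded option.

That requires the arms to differ in the incidental trait. It happens when constrained smoothing meets a Gaussian of equal FWHM: the former averages fewer voxels, especially coarse ones, and can win by blurring less. Your arms read one smoothed file, so their spatial averaging is identical.

Expect any gain mainly in people whose responses depart from the canonical shape, and little elsewhere. Use the same thresholding rule, compare Dice within participants, and attribute a consistent difference to the response model.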